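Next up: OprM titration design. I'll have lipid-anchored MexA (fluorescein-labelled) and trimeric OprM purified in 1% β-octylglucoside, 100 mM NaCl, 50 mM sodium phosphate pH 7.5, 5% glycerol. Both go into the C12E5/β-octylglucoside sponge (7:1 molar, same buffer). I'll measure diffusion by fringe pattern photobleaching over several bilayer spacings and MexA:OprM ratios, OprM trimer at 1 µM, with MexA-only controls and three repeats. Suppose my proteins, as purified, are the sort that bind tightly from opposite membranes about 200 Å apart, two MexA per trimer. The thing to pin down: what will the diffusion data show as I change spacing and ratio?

Let's first ask whether the proteins survive transfer. They move from octylglucoside into bilayers of mild nonionic surfactants in the same buffer. OprM has a robust barrel, and MexA needs only its lipid anchor inserted, with the rest staying in water. To lose the signal we would need widespread unfolding, and nothing here makes that likely.

Next, we only see MexA, so excess free protein can mask the complex. Recovery will show fast and slow components if exchange is slow, or a weighted average if it is fast. That is useful in the titration, but means we should scan spacing at a ratio of two or below.

We expect MexA alone to diffuse quickly at every spacing. With OprM, diffusion should dip around 200 Å, broadly because sponge gaps fluctuate, and return towards the control at much narrower or wider gaps. At the optimum, nearly all MexA should be slow up to two per trimer, or 2 µM. Beyond that, the slow fraction falls as two divided by the ratio, reaching a half at 4:1 and a quarter at 8:1, so average diffusion rises towards the free value. The dip gives us the span, and the breakpoint gives the stoichiometry.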